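How can something be disabled while its job still gets done? I've been reading about fly memory neurons that almost stop spiking after days of expressing a foreign sodium channel. Their axonal calcium responses can still look normal, probably because slow voltage changes admit calcium instead.

Worms offer another case. With a contraction gene knocked down, the pouch where eggs are fertilised can seem to empty normally, yet often fails once the animal is immobilised. Crawling may help push embryos through. In both, a substitute seems to deliver the measured outcome.

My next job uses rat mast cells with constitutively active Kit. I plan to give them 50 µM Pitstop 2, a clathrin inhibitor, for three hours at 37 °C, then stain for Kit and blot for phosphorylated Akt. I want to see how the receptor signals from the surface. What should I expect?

I too am removing one mechanism and assuming that nothing takes over. Clathrin corresponds to spiking or pouch contraction, and uptake through membrane rafts to the substitute. What my reading couldn't predict is that this substitute appears to speed Kit's destruction. I may get less receptor, and mistake the weaker Akt signal for an effect of location.

Clathrin blockade alone can thus fail to retain Kit, though reports conflict and I must check my line. I'll add 1 µg/mL filipin, a raft disruptor, together with the Pitstop 2, alongside vehicle and each drug singly. Before interpreting Akt, I want both surface staining and an undiminished mature Kit band at 160 kDa.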